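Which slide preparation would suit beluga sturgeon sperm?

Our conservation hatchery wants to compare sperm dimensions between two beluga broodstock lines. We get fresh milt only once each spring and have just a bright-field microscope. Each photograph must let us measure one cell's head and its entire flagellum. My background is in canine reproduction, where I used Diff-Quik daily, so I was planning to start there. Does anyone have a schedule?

The familiar tactic of prolonging Diff-Quik until flagella show risks inflating your measurements. Russian sturgeon heads swell in it even when fixed, and in eosin alone, while dips brief enough to protect them hardly reveal tails.

Try Spermac, which shows both in that species. After 5 minutes of fixation and 15 minutes of drying at 37 °C, apply A, B and C for 1 minute each, washing with tap water every time, and air-dry. Beluga may respond differently, so confirm that stained and unstained heads match before committing this spring's samples.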